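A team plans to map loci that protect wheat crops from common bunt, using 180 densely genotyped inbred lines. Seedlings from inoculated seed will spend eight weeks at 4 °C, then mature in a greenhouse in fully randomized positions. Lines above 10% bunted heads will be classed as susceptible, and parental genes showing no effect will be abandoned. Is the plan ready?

Model answer: Bench position might seem a threat, but randomization deals with it.

The weakness is that protection in one environment is being inferred from a substitute, where defences often seem poorer. For unknown reasons, targocil stops staphylococci growing in broth but can fail, at much higher doses, to check their accumulation of its target wall polymer in serum.

Here the substitute is constant cold followed by glass. Some resistances falter under it, probably because of the cold, so protected lines will tend to be misclassified and a valuable locus could vanish from the map.

The plan is not ready, because the 10% cutoff does not transfer indoors. Sow the population and parents outside in autumn, in at least two randomized blocks over two seasons, and map on field incidence. Normal-looking parents in the greenhouse are no safeguard. A gene that fails only there should be kept, with its failure marked unconfirmed.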